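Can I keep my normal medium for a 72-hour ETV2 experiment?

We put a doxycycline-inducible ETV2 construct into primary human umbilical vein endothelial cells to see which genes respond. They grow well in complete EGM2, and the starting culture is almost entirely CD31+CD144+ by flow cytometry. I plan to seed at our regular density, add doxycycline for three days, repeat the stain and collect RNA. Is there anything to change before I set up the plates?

Best answer: Medium strongly affects CD31/CD144 purity when ETV2 alone has to turn pluripotent cells into endothelial progenitors. In that situation, insulin lowers the converted fraction, and Advanced DMEM/F12 can leave most cells unconverted. People therefore seed stem cells almost to confluence and induce in plain, insulin-free DMEM/F12, even though they lose cells.

Your cells came from an umbilical vein and are endothelial already. You have no pluripotent population to convert, so that reason for stripping down the medium is absent. Three days without serum or growth factors would stress primary endothelial cells, probably kill many, and fill your RNA data with starvation responses.

Keep complete EGM2 and your regular density, and feed on schedule with fresh doxycycline. Include uninduced wells and control cells lacking the ETV2 construct that also receive doxycycline, so you can separate the transgene's effects from the drug's. Collect all groups at similar confluence. Confirm induction by measuring ETV2 itself, because CD31 and CD144 were positive before you started and cannot tell you whether the switch worked.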